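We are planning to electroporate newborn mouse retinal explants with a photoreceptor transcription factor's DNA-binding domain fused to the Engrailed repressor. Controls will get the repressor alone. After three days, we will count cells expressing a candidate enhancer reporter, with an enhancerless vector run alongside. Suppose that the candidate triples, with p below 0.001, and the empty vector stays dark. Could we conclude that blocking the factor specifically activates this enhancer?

Your design watches only one working readout while changing a regulator of development. An intervention that broad may raise many readouts, and one of them viewed alone cannot show whether it was singled out.

In chick retina, an Onecut1 repressor fusion can raise unrelated enhancers two- to fourfold, perhaps by nonspecific activation or by promoting differentiation. Whether your fusion does so in mouse is unknown, but a tripling is small enough to warrant suspicion. You could conclude that the reporter rises, but calling it specific might be wrong. The repressor-only control would not remove such a background, and the dark vector could miss it.

To settle it, add an enhancer from an unrelated retinal cell type that your factor does not control, preferably several. Use the same backbone, confirm countable signal at three days, and test with both effectors, in about four replicates in each of two experiments. Claim specific activation only if your candidate's significant rise clearly exceeds the reference's fold change in both. If the reference also triples, your candidate is indistinguishable from background.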